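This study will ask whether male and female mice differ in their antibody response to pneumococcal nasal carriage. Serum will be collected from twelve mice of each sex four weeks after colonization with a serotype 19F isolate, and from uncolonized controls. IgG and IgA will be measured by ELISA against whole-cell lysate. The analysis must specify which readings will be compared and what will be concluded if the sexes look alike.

**Coatings.** Every serum will be read on broth lysate and biofilm lysate in separate wells. Colonized mice generally give weak signals on mid-log broth lysate and stronger ones, at equal protein, on biofilm lysate from a good biofilm former. The customary broth coating alone would therefore understate the response. If the 19F isolate shows little biofilm by crystal violet staining, TIGR4 lysates will be added for all animals.

**Preparation.** Adherent cells from 24-hour cultures in polystyrene dishes and broth cells at an optical density of 0.3–0.5 will undergo identical detergent lysis. Wells will be coated at 2 µg/mL in PBS overnight at 4°C, and sera tested at 1:1,000.

**Comparison.** The male–female difference and its confidence interval will be reported for each isotype on each coating. Broth lysate may also conceal differences between groups of mice, although the evidence for that is slight.

**Decision.** Similar broth readings will not close the question. We will report that no sex difference was detected only if the biofilm readings agree.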